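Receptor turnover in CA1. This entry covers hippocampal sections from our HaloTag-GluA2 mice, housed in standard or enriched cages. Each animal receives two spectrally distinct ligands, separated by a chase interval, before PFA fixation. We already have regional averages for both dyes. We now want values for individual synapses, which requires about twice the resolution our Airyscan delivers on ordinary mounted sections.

A rushed expansion with protease or hot SDS could undercount receptors, because dye leaves with any protein that comes loose. The size of that loss is unknown.

1. Incubate in acryloyl-X (0.033 mg/ml in PBS, 1 hour) to tether proteins lightly.
2. Infiltrate with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of APS and TEMED in PBS. Shake for 30 minutes on ice, which delays setting.
3. Set in chambers at 37°C for 1 hour, then trim.
4. Without softening, give three 1-hour washes in pure water. Intact sections reach only about twofold in this gel, and PBS would give less.
5. Examine one section before continuing, because some labs see cracking in water. Compare landmarks, integrity and summed background-subtracted signal before and after. Sums matter because swelling dilutes dye about eightfold.
6. Flatten under a coverslip, image, register, segment and subtract background. Calibrate each dye against standards, since equal brightness need not mean equal concentration.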